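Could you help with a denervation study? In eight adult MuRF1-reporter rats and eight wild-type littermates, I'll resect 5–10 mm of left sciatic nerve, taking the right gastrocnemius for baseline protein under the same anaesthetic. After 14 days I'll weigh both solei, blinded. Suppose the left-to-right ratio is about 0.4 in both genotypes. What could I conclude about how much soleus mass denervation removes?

The ratio assumes that the right soleus stays as the left would have been, so it is worth following both muscles after the rat wakes. The left soleus loses its nerve supply, falls silent and begins to atrophy. A 5–10 mm gap makes reinnervation within 14 days very unlikely, so it will still be denervated at weighing.

The right soleus has a different fortnight. The rat shifts weight away from the paralysed leg, which alone would probably cause only modest growth. However, the right gastrocnemius, by far the largest ankle extensor, has been removed. With every step, the much smaller soleus and plantaris now carry its load. This is synergist ablation, a standard way of inducing compensatory hypertrophy, applied to the leg on which the animal most depends. The soleus responds with swelling and inflammation in the first days, followed by real growth, and both raise wet weight.

A gain of roughly 20–50% by day 14 is plausible. A ratio of 0.4 would then mean that the denervated soleus retains about 48–60% of normal mass, a loss of roughly 40–52% against the apparent 60%. The actual gain cannot be recovered from the ratio. Both genotypes undergo the same overload, so their agreement does not validate the reference, and blinded weighing cannot correct it.

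The supportable conclusion is only that a denervated soleus weighs about 40% as much as an overloaded one in both genotypes, which probably overstates denervation atrophy appreciably. The right gastrocnemius should be left intact, with a sham nerve exposure on that side, and baseline protein taken from separate animals or from the control leg at the endpoint. This also avoids impairing both hindlimbs. If the surgery has already been done, absolute left soleus weights should be compared with those of sham-operated rats matched for age, sex, genotype and starting weight.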